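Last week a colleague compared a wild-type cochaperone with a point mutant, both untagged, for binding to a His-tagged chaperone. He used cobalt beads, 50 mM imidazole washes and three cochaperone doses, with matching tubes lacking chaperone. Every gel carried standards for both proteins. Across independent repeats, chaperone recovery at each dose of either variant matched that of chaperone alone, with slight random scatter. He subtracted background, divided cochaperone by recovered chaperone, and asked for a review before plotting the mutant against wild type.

Dividing by the tagged protein causes trouble when binding helps that protein remain on the beads through imidazole washes. Wild type then gets a larger denominator than a defective mutant, and the difference between them shrinks. Here, chaperone recovery was the same with either variant, at every dose, as with no partner. His division is appropriate, and it may reduce noise from lost beads or uneven loading.

He can finish the analysis in the ordinary way.

1. Record the chaperone input, bead volume, wash conditions and fraction loaded, which should be common to all tubes.
2. Convert each band to pmol using the standards for that protein on the same gel, staying within their range.
3. For each variant and dose, subtract the cochaperone recovered without chaperone from the amount recovered with it. This gives bound cochaperone.
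4. Divide bound cochaperone by the chaperone recovered in that lane.
5. Divide the mutant's ratio by the wild-type ratio at the same dose. Do this within each independent repeat, then show the individual values with their mean and spread.
6. Include a small plot of chaperone recovery, with the chaperone-only sample, so that readers can see the basis for the normalization.

Omitting step 4 should give much the same average, since the two calculations differ only by the ratio of chaperone recovered with wild type to that recovered with mutant. In his data, that factor scatters around one.

The figure should describe the outcome as relative binding under these conditions, because a washed pull-down does not measure an affinity. As with any such assay, a defect is worth confirming with another capture method, where its size may differ. His calculation needs no correction, and he can go ahead with the plot.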